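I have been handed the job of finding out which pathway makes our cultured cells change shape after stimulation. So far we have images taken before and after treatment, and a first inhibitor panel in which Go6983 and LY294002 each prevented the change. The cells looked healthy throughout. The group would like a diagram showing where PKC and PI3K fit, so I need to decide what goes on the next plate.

Ordinarily I would count one kinase per effective drug, but both drugs could be hitting something else. These two reportedly affect L-type calcium channels. Repeats, viability tests and phosphorylation blots would look fine either way.

So my plate needs chemically unrelated inhibitors of each kinase, verified as active, plus activators alone to test sufficiency. If our cells have functional L-type channels, I will also try nifedipine and diltiazem, treating any block as provisional evidence. I will draw a kinase only where independent perturbations agree. Until then, the response is simply drug-sensitive.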